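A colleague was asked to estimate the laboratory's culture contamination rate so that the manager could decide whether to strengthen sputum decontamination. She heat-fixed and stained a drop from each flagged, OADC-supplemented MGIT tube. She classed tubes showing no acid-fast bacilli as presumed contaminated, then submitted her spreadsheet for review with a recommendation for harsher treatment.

A negative smear arises when bacilli are absent, scarce or rinsed off during staining. Heat-fixed broth adheres poorly even with albumin, so her contaminated category may include true mycobacterial cultures. Before changing decontamination, she should remake those smears, dry them, heat at 65°C for 2 hours, then expose them uncovered to UV-C. Ten minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under a closed cabinet's germicidal lamp, makes the broth's albumin an effective adhesive. She should then stain alongside uninoculated medium and recalculate the rate.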